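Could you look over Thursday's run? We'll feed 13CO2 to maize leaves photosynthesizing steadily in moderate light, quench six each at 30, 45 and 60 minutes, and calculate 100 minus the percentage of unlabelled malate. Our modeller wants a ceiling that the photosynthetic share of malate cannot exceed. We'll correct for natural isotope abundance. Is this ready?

You are using an all-inclusive total to learn about one component, which misleads when other contributors are present and the total is reported as that component's size. Here, the plateau can include malate that probably labels slowly outside photosynthesis. Evidence on how much is mixed, so anyone needing the actual share should check it against 100 minus the intercept of unlabelled malate regressed on unlabelled aspartate, as percentages, over the first 20 s.

Your modeller, though, wants a ceiling. Photosynthetic malate will be labelled long before 30 minutes, and any additional labelling can only raise the figure, leaving it a valid limit. Run it as planned, and hand over the plateau value, with its uncertainty, as the upper bound.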